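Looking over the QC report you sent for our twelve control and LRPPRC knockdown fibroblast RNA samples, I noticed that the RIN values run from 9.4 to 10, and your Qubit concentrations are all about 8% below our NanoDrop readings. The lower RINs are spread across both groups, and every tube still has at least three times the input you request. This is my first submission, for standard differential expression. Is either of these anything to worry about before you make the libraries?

No, neither is a concern, and all twelve samples are suitable for library preparation.

- RIN values of 9.4 to 10 indicate essentially intact RNA, comfortably above the 7 or 8 usually requested for poly(A) selection. The spread is small, and because the lower values fall in both groups, it should not bias your comparison.
- An 8% difference between the instruments is good agreement. NanoDrop counts everything absorbing at 260 nm, including free nucleotides and traces of DNA, whereas the Qubit dye is selective for RNA, so it usually reads a little lower. We use the Qubit values to set the input.
- Three times the required input leaves enough to repeat a library if necessary, so there is no need to send more.

For standard differential expression, stranded poly(A) libraries at about 25 to 30 million reads per sample are a good choice, with all twelve prepared together and sequenced as one pool. Please make sure your sample sheet records any pairing by donor, transfection or extraction day, so that it can be included in the analysis.

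When the results arrive, expect many mitochondrially encoded mRNAs to be lower in the knockdowns. LRPPRC supports both their stability and their polyadenylation, so poly(A) selection can exaggerate that drop. If those transcripts are your main interest, tell us before we start, as ribosomal RNA depletion would measure them more fairly. Otherwise, keep a little RNA at minus 80 °C to check them by random-primed RT-qPCR, and we can go ahead as planned.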